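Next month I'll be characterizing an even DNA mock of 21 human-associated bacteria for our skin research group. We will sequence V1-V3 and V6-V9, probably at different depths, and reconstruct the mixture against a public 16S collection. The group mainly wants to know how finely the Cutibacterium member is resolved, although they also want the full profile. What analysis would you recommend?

The usual approach is to run both regions together and treat the result as the sharpest answer for every member, but that hides species that lose resolution. In mocks like yours, the joint run wins on average while a substantial minority of species are better resolved by one region alone. Here is how to see where Cutibacterium falls.

1. Make three reconstructions: V1-V3, V6-V9 and both. Reuse the same reads, reference collection and filter settings. This comparison is the essential step, and it needs no further sequencing.
2. In each, merge groups belonging to one species, exclude species totaling under 0.1%, and rescale the rest to 100%.
3. Pool the candidates from every group of your Cutibacterium species and normalize their weights p to one. Its ambiguity is exp(−Σ p ln p), with lower values indicating finer resolution.
4. Keep the joint list if it equals or improves on the better region. Otherwise, retain both lists until a Sanger sequence or other independent evidence decides the identity.

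Give the group the full profile from the joint run, with Cutibacterium's V1-V3, V6-V9 and joint ambiguities printed side by side.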